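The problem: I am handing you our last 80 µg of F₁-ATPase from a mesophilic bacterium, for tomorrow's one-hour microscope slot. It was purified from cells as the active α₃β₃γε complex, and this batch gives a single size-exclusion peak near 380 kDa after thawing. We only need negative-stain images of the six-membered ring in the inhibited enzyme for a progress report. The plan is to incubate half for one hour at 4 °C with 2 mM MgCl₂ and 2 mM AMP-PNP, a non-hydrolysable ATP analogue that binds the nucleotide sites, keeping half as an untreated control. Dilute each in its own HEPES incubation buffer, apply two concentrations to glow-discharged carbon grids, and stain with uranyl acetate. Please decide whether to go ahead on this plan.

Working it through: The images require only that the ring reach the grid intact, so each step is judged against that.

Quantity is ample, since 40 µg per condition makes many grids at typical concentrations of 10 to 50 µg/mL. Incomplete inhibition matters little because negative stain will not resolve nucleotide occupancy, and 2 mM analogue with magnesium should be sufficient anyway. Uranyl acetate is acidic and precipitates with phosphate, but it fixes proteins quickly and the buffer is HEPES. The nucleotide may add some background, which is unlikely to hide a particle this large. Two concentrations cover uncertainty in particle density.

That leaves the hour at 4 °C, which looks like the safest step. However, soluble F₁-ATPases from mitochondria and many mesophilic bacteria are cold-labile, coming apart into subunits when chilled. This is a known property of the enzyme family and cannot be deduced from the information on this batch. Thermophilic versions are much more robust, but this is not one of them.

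What matters is whether that tendency could defeat this particular job. It varies with species and buffer, and nothing reported for this batch suggests fragility, since it was purified active and gives a single peak near 380 kDa after thawing. The exposure is only an hour, at stock concentration, and a few good top views will serve the report. Nearly all the rings would have to disappear for the session to fail, which is unlikely.

The remaining question is whether AMP-PNP could cost the enzyme its ring. It binds at the interfaces between α and β, so an imperfect mimic of ATP could matter if those interfaces had to form from separate subunits in its presence. Here they were formed in the cell. The analogue only has to occupy sites in a finished α₃β₃γε complex and stop turnover, and dilution in the same buffer keeps it available. Results with analogues are mixed between laboratories, so the first treated images should be checked for six lobes against the untreated half, which the plan already provides.

The decision is to go ahead as written, with one hour at 4 °C in 2 mM MgCl₂ and 2 mM AMP-PNP, two concentrations per sample, and uranyl acetate staining. Complete rings are expected in both halves.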